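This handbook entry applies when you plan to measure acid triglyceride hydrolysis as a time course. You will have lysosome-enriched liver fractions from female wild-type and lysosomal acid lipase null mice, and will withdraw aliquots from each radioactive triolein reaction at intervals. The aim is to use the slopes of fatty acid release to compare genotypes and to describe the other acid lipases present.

Null fractions can release fatty acid almost as quickly as normal ones from an emulsion made with just phosphatidylcholine.

1. For genotype comparisons, disperse 300 µM triolein with 33.75 µM phosphatidylcholine and 11.25 µM phosphatidylinositol. The anionic lipid favours lysosomal acid lipase, so its absence shows.
2. For other lipases, use 45 µM phosphatidylcholine and follow parallel reactions containing vehicle or 20 µM Lalistat 2. Omitting phosphatidylinositol still leaves lysosomal acid lipase contributing in wild type.
3. Fit the linear portions. Read the deficiency from step 1 and the other lipases from the inhibited slope in step 2.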